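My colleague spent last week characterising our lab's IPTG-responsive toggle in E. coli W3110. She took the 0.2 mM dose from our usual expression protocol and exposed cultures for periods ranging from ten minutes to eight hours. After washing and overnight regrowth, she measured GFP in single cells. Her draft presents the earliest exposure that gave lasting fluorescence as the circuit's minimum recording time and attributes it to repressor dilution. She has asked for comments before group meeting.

Changing only the exposure time cannot separate a slow circuit from a weak dose. A concentration suited to prolonged expression may be inadequate for pulses, and five times more can sometimes turn hours into roughly half an hour. She should test 0.2, 0.5, 1 and 2 mM, each for 15, 30 and 60 minutes and a proven duration, then compare switched fractions after washout and regrowth. She should go higher until the benefit ends or growth suffers. Meanwhile, the draft should drop the dilution claim, specify 0.2 mM and acknowledge that stronger pulses may be much shorter.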